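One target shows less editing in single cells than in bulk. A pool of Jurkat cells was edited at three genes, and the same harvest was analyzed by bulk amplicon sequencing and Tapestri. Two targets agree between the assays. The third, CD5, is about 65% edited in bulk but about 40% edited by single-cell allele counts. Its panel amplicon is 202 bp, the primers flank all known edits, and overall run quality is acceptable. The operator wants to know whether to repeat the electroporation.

Check deletion sizes before editing again. Short droplet amplicons can under-report deletions of more than about 40 bp, and flanking primers do not rule this out.

From the bulk reads, obtain the edited fraction E and the proportion L of edited reads with such deletions. Calculate E × (1 − L), the small-indel frequency. If L were 0.40 here, that would be 39%, enough to explain the discrepancy. For pipelines that exclude missed alleles, divide by (1 − E × L).

Subtract each common deletion from 202 bp and flag products under roughly 170 bp. Then overlay the two indel-length histograms. Depletion limited to long deletions suggests a detection problem, whereas a deficit across all sizes needs another explanation. Review per-cell depth and uncalled cells. Scarce raw junction reads suggest library loss, while junction reads without calls implicate filtering.

Until this amplicon is validated, size further runs on the small-indel frequency and qualify its zygosity calls. The effect is not well characterized, so do not use the formula to correct results, and test any longer replacement amplicon against bulk.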